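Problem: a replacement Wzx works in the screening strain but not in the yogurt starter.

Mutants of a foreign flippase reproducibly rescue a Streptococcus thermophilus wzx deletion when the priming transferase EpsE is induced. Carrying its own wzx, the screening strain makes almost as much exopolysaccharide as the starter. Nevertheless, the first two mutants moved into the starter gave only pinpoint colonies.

Suspect insufficient flippase activity at native EpsE expression. Similar yields with an efficient Wzx do not mean that a weak one faces similar demands in both strains, and most hits may fail.

Retest the whole set in a starter carrying native epsE and an inducible backup wzx. Exchange each mutant into the wzx locus with the backup on, then compare colony counts and sizes with it on and off. Include native and unmutated foreign controls. Accept only mutants that still grow and make polymer after the backup is deleted.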